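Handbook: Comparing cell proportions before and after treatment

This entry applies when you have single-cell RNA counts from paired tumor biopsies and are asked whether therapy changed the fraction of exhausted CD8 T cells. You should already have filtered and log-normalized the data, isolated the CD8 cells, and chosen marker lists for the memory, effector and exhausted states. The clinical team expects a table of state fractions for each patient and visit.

Most people would run `score_genes`, take each cell's top score and count. However, that function picks controls from broad expression bins that match abundant markers poorly. Every list gets a different offset, so one state can absorb its neighbors even when the lists are disjoint, hiding or distorting a treatment effect. Our default is Adjusted Neighborhood Scoring (ANS), and steps 4 and 5 matter most.

1. Combine CD8 cells from every patient and visit, because separate scoring changes the controls and amplifies batch differences.
2. Order all genes by mean log-normalized expression, so that neighbors have similar abundance.
3. Set c = 100 and discard markers among the c/2 most expressed genes, since no window can match them. If few markers survive, extend the list or lower c.
4. For each signature, take its genes out of the ordering so they cannot be their own controls. Compute rolling averages of gene means over c consecutive genes.
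5. Give each marker the window whose average is nearest its mean. This close match removes the offset.
6. For every cell, average (marker expression − mean control expression) over the signature, which measures its excess over background.
7. Label cells by their highest score, and only then split by biopsy to count, so all fractions share one definition.
8. Verify that scores average near zero overall, and plot them within independently identified groups. A signature that wins everywhere suggests an offset.
9. If reference labels exist, compare your balanced accuracy with ten-fold cross-validated logistic regression on the same scores. A large gap means mismatched scales, while two low values mean the lists need improving.

Tell the clinical team that scores depend on which cells were pooled and cannot prove exhaustion is present. Supply continuous scores too, because fractions conceal cells in transition.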